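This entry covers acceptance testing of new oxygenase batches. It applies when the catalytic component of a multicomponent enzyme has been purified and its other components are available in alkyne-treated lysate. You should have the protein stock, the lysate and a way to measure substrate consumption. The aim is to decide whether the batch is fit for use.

1. Start near 0.1 mg of oxygenase per mg of measured lysate protein. Just 2.5 times as much can make good enzyme appear inactive, probably by monopolizing scarce partners.
2. Run quarter, half and double doses with the lysate unchanged, because the ratio has slender support and the optimum may shift.
3. Calculate activity only where the net rate is proportional to dose, since overloaded reactions understate it.
4. Before rejecting a batch, cut the dose or add equimolar ferredoxin and coupling protein. Either change eases a partner shortage.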